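Within days of an induced gene deletion, mouse sperm precursors can lose an essential protein and begin dying. They are probably not replenished, so later sections show mainly cells that avoided deletion. In general, when affected cells disappear and unaffected ones remain, delay makes a treatment look weaker.

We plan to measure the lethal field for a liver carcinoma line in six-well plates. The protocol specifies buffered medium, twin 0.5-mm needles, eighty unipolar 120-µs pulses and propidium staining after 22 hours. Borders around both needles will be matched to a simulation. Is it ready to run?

The population has nearly a day to turn over before its losses are counted. Match the parts:

- Deletion corresponds to pulsing.
- Vanishing precursors correspond to dead cells detaching.
- Escaping cells correspond to survivors, which here probably also invade the lesion.
- Understated deletion corresponds to a shrunken lesion, and hence an overstated lethal field.

Make two changes, verifying each because other laboratories' results are mixed:

- Move staining to 2–4 hours. Much earlier, cells that would reseal also take up dye. Check separate wells up to 24 hours for the largest lesion after resealing.
- Address a separate electrical problem: from about 100 µs, bubbles can insulate a thin cathode and change the field unpredictably. Use and simulate a 1.2-mm cathode, observe the strongest train for gas, and measure only at the thin anode.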